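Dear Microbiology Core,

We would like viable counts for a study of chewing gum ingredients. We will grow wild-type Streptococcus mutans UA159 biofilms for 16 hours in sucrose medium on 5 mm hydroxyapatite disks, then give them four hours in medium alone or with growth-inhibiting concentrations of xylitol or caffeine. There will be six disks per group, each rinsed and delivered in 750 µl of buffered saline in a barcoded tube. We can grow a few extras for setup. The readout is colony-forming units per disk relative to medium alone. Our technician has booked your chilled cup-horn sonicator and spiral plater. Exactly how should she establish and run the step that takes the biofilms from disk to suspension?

A colony can arise from one cell, a chain or a fragment of biofilm. Sucrose-grown S. mutans is bound by insoluble glucan, so its count depends on how thoroughly sonication detaches and separates cells, as well as how many it kills. Chilling controls heating, and closed tubes prevent carryover. Equal volumes, identical tubes and a fixed position make the delivered energy comparable. Rinsing and dilution should make residual xylitol or caffeine negligible on the plates.

All disks share their first 16 hours, so most of their matrix should be similar. During the last four, however, controls keep growing while treated cells may change in chain length, glucan production or fragility. A setting chosen on controls alone could therefore recover the groups unequally. Including each condition in setup addresses that risk, and sampling the same tube repeatedly keeps the number of disks small.

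All three groups could also share incomplete dispersal. Tight replicates would not reveal it, and even a plateau in counts could reflect stubborn aggregates, or release balanced by killing. The plateau therefore needs direct confirmation that the disk is clear and the suspension dispersed.

Using two spare disks per condition, sonicate chilled in the delivery tubes at mid-range amplitude, 10 seconds on and 20 off. Plate 10 µl samples, diluted, after 0.5, 1, 2, 4 and 8 cumulative sonication minutes. Adopt the shortest time on all three count plateaus at which microscopy shows dispersed cells and stained disks are essentially clear. Process every study disk identically, then vortex, dilute and spiral-plate promptly. This should give reasonably reliable relative counts.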